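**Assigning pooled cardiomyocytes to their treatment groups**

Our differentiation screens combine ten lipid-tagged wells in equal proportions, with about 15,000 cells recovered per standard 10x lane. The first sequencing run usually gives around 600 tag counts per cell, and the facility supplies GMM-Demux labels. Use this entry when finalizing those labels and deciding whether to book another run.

1. Skip resequencing above roughly 100 tag counts per cell unless tags are noisy, because excess depth can make GMM-Demux and HTODemux label singlets as doublets.
2. Reassign cells with demux_tags or deMULTIplex2, since both withstand depth better.
3. Compare doublet calls with 15 × 0.8% × 0.9, about 11%, because cell recovery and pooling fix the detectable rate.
4. Repeat on downsampled reads, because the optimum is poorly established.
5. Check for missing doublets and surplus unassigned cells, since hashSolo and loosened hashedDrops risk the former, and default hashedDrops the latter.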